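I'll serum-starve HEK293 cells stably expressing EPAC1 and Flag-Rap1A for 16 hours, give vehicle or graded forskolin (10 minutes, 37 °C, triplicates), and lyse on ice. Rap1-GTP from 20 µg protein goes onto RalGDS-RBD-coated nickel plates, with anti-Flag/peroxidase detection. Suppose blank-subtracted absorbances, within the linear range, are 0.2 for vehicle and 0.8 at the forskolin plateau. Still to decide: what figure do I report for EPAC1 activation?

The signal rises from 0.2 to 0.8, and the question is whether that ratio fairly reflects EPAC1 acting on Rap1A.

Forskolin also activates PKA, which responds to submicromolar or low micromolar cAMP and can influence Rap1 through other exchange factors and regulators. However, plateau forskolin should raise cAMP to roughly micromolar or tens of micromolar levels, enough to engage EPAC1 too. Overexpressed EPAC1 acts directly on Rap1A and probably far outweighs the indirect, endogenous routes. To reduce the EPAC1-dependent response even to threefold, PKA would have to supply 0.2 of the 0.6 increase, equalling the entire basal signal. A smaller contribution is more likely in these cells.

Saturation or loss during handling could compress the ratio. If Flag-Rap1A is roughly 0.1% of protein, each well receives about 1 pmol, only part of it GTP-bound, against a typical plate capacity of several picomoles. The stated linearity also argues against saturation. Cyclic AMP and nucleotide exchange respond within seconds to minutes, so ten minutes is sufficient, while Rap1's slow intrinsic hydrolysis and cold, dilute lysis limit subsequent losses.

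The figure to report is a fourfold activation over vehicle (0.8/0.2, a 300% increase), described as forskolin-stimulated Rap1A-GTP in EPAC1-expressing cells. It is a cellular readout of EPAC1 activity, reflecting the balance of exchange and hydrolysis. A comparison with Flag-Rap1A cells lacking added EPAC1 would strengthen the attribution, but no correction for PKA is warranted.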